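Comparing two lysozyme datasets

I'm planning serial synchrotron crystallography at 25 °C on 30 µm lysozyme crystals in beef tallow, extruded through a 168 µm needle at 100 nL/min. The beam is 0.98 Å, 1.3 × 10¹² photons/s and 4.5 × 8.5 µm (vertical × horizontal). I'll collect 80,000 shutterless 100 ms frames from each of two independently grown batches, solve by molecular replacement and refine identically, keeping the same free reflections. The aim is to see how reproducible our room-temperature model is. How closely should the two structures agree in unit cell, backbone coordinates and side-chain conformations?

Radiation dose deserves a calculation first. The stated flow gives a speed of roughly 75 µm/s, so material crosses the 4.5 µm beam in about 60 ms, assuming vertical extrusion. At this flux density, that implies very roughly 0.5 to 1 MGy, depending on beam profile. This is enough at room temperature to weaken high-resolution diffraction and affect disulfides, so some damage is likely. However, fresh material continually enters the beam, the least damaged material diffracts most strongly, and both batches receive essentially the same exposure. Damage would spoil their agreement only if the doses differed substantially, for example through persistent stalling in one run. With steady flow, it is a shared bias.

Batch differences in hydration or mother liquor could also change the cell. A shift approaching 1% would make the datasets noticeably non-isomorphous, but crystals grown to one recipe and embedded identically should differ much less. Merging thousands of patterns averages out individual crystal variation, and the per-crystal cell distributions will expose any real shift.

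The two structures should therefore agree closely. As rough expectations, assuming tetragonal crystals and resolution better than about 2 Å, cell edges should match within 0.1 to 0.3%, or about 0.1 to 0.2 Å on axes near 79, 79 and 38 Å. Backbone RMSD should be around 0.1 Å and probably below 0.2 Å, with the largest deviations at the termini and flexible loops. Nearly all buried and active-site side chains should retain their rotamers, while a handful of exposed arginines, lysines and other mobile residues may differ, along with weak waters. Sharing the free reflections is correct, and a difference map between the observed datasets will test whether any discrepancy is real. Such agreement establishes reproducibility under these conditions, while a claim that the model is damage-free would need a lower-dose comparison.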